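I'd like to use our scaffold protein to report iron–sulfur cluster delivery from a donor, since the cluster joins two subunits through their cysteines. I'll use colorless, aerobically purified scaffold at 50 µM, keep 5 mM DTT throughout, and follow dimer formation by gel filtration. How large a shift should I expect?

Disulfide dimers are the familiar worry, but your DTT covers that. My concern is that the readout needs a vacant site, and preparations can bring their own occupant, leaving an addition little to do. A shortened DNA-unwinding enzyme, for instance, can work without added ATP, probably because nucleotide stays bound through purification.

Your passenger would probably be a colorless metal bridging the cysteines. The scaffold can start entirely dimeric, so you may see no shift and dismiss a working donor.

Don't assume the purified stock is apo. Treat it overnight at room temperature with 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, and look for monomer. Check that a folded mutant lacking the bridging cysteines is monomeric without treatment. Then remove the chelator and reconstitute a portion anaerobically, expecting only partial conversion to colored dimer. If these agree, use stripped monomer as your reporter.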